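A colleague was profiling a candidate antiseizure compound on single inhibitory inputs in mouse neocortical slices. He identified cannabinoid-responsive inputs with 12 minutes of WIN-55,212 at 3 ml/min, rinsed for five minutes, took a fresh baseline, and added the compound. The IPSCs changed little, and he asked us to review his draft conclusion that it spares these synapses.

His fresh baseline was probably still suppressed by retained WIN, which could mask the compound's action. Identification requires only a transient, incomplete response. He should repeat with a 2-minute pulse of 1 µM WIN, keeping 300 µm slices submerged at 32 °C and 10-12 ml/min. Responders should fall by something like 40% and can rebound after about 5 minutes of rinsing, with no antagonist. The compound should wait until the original baseline is stably restored. Support is thin and hippocampal, so he must check cortical recovery first, giving WIN last if suppression persists.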